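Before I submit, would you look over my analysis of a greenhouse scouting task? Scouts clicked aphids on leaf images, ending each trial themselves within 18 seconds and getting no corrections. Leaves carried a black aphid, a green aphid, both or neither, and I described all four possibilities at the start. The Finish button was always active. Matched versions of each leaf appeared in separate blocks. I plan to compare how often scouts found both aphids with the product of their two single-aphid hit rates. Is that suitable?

Hit rates for single targets depend on how long people will search while they have found nothing. If they are guaranteed a target and receive no feedback, they hold out for a first find. That pushes up the baseline while success on pairs stays about level, so the shortfall looks larger.

Your scouts knew that a leaf could carry neither aphid, and they could finish without selecting anything. That pressure was therefore absent, and your analysis is suitable as it stands.

For every scout, take the proportion of black-only leaves scored as hits and multiply it by the corresponding proportion for green-only leaves. Subtract the proportion of two-aphid leaves on which both were clicked. Summarise these differences with a mean and confidence interval, and read a reliably positive mean as a subsequent search miss effect under your conditions.

In the manuscript, include what you told the scouts word for word, and show the single-aphid and two-aphid rates next to the difference. You need no additional condition or correction before submitting.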